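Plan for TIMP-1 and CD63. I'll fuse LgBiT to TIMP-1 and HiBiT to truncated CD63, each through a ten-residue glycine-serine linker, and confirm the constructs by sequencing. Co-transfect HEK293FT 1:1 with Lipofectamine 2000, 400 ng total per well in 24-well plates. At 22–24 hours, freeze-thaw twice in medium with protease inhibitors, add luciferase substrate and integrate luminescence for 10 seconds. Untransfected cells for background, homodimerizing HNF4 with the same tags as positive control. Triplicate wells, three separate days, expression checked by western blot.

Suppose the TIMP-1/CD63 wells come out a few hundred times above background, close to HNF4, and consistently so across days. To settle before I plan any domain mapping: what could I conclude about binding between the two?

If I follow a tagged TIMP-1 molecule through this experiment, what does it meet? It folds in the endoplasmic reticulum, travels through the secretory pathway and accumulates in the medium. If the HiBiT on CD63 faces the same compartment, the tags can meet along the way. Otherwise, freeze-thawing breaks the membranes and gives them the whole thaw and the wait before reading to find each other.

They need no help to do so. HiBiT was engineered to bind LgBiT spontaneously, with a dissociation constant of about 1 nM. Overexpressed proteins could plausibly reach nanomolar concentrations in this lysate, and far more inside vesicles, so much of the limiting partner could form active luciferase whether or not TIMP-1 recognises CD63. That is easily enough to give hundreds of times background.

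Would my controls expose this? Untransfected cells contain neither fragment, so they give only the luminescence floor. HNF4 would glow with these tags even if it did not dimerize. Similar brightness, consistent days and good westerns are all expected from tag association alone.

I could therefore conclude that both tags are expressed and accessible, but nothing about TIMP-1 binding CD63. Before mapping domains, I would replace HiBiT with SmBiT, whose affinity for LgBiT is only about 190 µM, place both tags on the extracellular side and read intact cells. I would then look for signal above an unrelated membrane protein at matched surface expression, and for competition by untagged TIMP-1. Mapping with the current tags would mostly track expression and tag accessibility.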